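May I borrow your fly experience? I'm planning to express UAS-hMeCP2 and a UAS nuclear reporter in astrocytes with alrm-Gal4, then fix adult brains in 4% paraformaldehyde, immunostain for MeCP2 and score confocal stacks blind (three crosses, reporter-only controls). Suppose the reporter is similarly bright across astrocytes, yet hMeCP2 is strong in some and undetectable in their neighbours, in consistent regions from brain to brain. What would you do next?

Starting at the source, I'd ask whether some astrocytes have too little Gal4 to drive hMeCP2. Your reporter reads the same Gal4 pool in the same cells and is similarly bright. Turning that into strong versus undetectable expression would require a saturated reporter and very different thresholds for the two transgenes, so I think Gal4 shortage is unlikely.

The next step is transcription, where the hMeCP2 insertion could be silenced in some cells independently of the reporter. Consistent regions argue against random variegation, although a patterned position effect remains possible. Beyond that, the message could be degraded or poorly translated, or the protein turned over faster, all of which would be real differences between astrocytes.

Finally, the protein could be present but missed. Poor penetration or fixation is hard to reconcile with strongly stained immediate neighbours. Modification or cleavage of the epitope is more cell-specific, but would have to hide nearly all the signal, which is mainly a concern with a single-epitope antibody.

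I'd treat this as a probable real difference in hMeCP2 accumulation, arising downstream of Gal4, and find the step responsible. Next, run single-molecule or HCR in situ hybridisation for the hMeCP2 transcript alongside the stain and reporter. Similar RNA in stained and unstained neighbours would point to translation or protein stability, while missing RNA would point to transcription or RNA decay. Confirm the pattern with an antibody to another region of MeCP2 and an independent insertion before attributing it to astrocyte regulation.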